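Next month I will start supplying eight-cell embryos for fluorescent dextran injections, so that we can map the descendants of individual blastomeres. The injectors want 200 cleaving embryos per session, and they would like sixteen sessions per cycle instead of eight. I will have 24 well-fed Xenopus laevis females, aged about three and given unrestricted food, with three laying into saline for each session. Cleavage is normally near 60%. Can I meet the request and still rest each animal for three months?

Counting one clutch per frog gives me only eight sessions. However, each trio can lay about as many eggs again a week later. Once the ethics approval covers it, I will inject 500 U hCG on day 0 and day 7, then start the three-month rest. That gives sixteen sessions, at the price of another procedure and a steeper corticosterone rise that clears by the next cycle.

I should expect second clutches to cleave at about 40%, two-thirds of my usual figure. That means inseminating 500 eggs where about 335 would normally do, checking the first division and fertilising more if necessary. This cushion is reasonable but untested.

Whether the repeat itself lowers cleavage remains open. For several sessions I will overlap a repeat trio with a rested one, keep clutches apart, share the sperm and compare counts and cleavage. Since fate maps depend on later development, where the effect is unknown, I will follow uninjected siblings too. I will schedule the sixteen sessions and keep the larger inseminations unless the groups prove alike.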